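A perception researcher would naturally assume that two questions about one illusion can be averaged. But when a real and a rubber hand are brushed together, using a wrong-sided rubber hand reduces the feeling of owning it while touch is still felt on both. The average waters down the effect.

My other reading was on plants given extra copies of their thiamin genes. Total transcripts can look normal while free thiamin soars, probably because the native copies quieten as the added ones work. Productive lines get mistaken for silenced ones. Both times, a combined figure conceals the part that matters.

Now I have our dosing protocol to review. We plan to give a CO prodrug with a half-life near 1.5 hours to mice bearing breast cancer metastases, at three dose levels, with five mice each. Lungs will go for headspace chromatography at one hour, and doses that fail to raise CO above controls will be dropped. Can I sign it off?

This is another combined figure. Drug-derived CO matches the ownership rating or the added genes, while the lung's existing pool matches touch or the native genes. I have no evidence that this pool falls in compensation, so dilution is the likelier problem. With animal-to-animal scatter of 1.5 pmol/mg, detecting an extra 1 would take about 36 mice per group. Our five could easily make a good dose look useless.

I can't sign yet. Nor can I separate the sources, as primers would in the plant, so the requirement for a tissue CO rise has to go. I'll substitute a tolerability check and a four-week pilot, starting with six mice per group and imaging weekly against matched CO-depleted product. Schedules will be compared at equal weekly totals. The lowest tolerated dose with a statistically clear and useful slowing of metastasis goes forward.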